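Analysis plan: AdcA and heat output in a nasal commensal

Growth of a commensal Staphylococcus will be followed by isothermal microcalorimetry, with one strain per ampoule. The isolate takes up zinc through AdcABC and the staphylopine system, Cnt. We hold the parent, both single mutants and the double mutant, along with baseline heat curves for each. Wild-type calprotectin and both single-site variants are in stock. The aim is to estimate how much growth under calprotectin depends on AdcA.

The primary estimate will come from wild-type protein alone. The zinc-only variant might seem more specific, but it leaves free the manganese and ferrous iron that native protein binds. These metals appear to impede zinc uptake through staphylopine, increasing reliance on AdcA. The variant can thus produce a defect that is absent with native protein, whether growth is read as heat or as turbidity.

1. All ampoules will contain 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. We will add no extra manganese, since that could recreate the variant's effect.

2. Doses will run from no inhibition to strong inhibition of the parent. Growth will be taken as cumulative heat at a fixed time, minus a sterile blank, after confirming that heat tracks biomass over that interval.

3. For each strain, R will be heat with protein divided by heat without. The defect, 1 − R(mutant)/R(parent), will be reported for each protein and dose. Proteins will never be pooled.

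4. As a secondary analysis, the two variants will be compared at equal concentration, which matches nominal zinc capacity. A defect confined to the zinc-only variant will be read as a need for AdcA when other metals remain available, and will not alter the primary estimate.

5. If wild-type protein reveals no adcA defect, we will examine the cnt and double mutants. Poorer growth of the double mutant than of either single mutant will indicate overlapping functions.

6. Manganese and iron will be titrated separately at fixed zinc and protein to see whether the defect widens. Protein-free controls and the double mutant will be included, because these metals may also harm zinc-starved cells in other ways.

The interference is an inference from limited evidence, and the metal responsible is unknown. We therefore assume no effect size for this isolate.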